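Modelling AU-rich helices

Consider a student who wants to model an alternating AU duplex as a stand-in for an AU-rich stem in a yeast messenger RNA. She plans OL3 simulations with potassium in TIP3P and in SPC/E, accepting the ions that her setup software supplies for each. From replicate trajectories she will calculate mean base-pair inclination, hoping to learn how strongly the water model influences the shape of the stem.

The software supplies different potassium parameters for each water, so two things change at once. Expect generally higher inclination with SPC/E here too. In alternating CG duplexes, ions cause much of that gap, but they need not dominate in AU. To explain any gap exceeding replicate spread, simulate both waters with both ion sets, holding box size and ion numbers constant. The student should credit the ions if inclination follows the ion set, water if it stays with the water model, and both if it is intermediate or the two swaps disagree beyond noise.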